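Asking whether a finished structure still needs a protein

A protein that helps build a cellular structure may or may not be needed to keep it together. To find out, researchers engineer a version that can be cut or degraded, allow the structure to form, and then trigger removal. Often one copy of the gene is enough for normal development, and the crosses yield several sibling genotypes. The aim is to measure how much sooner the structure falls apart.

Compare animals having only engineered protein with uninduced animals of the same target genotype, so that nothing is destroyed in the baseline. Score induced engineered/+ animals separately as partial loss. Unlike null heterozygotes, they lose subunits already built into the structure, which can destabilize it despite the wild-type allele. With cohesin, using them as negative controls can mask about half the effect, whether removal is by cleavage or degradation. The evidence is narrow and laboratories disagree, so check your system by comparing heterozygotes with and without induction.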